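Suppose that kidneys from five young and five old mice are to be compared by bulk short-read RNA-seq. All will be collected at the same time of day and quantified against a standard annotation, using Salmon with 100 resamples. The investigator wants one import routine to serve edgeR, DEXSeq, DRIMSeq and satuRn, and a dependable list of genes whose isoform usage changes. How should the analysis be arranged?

Circadian variation is a natural concern, but the fixed collection time deals with it.

The difficulty lies in having one input serve several models. A transformation is useful only in relation to the assumptions of whatever follows it, so uniform preparation can favour some methods and handicap others.

Here, raw counts carry extra variance from ambiguously assigned reads, and can make DEXSeq's results less accurate. Dividing by each transcript's overdispersion reduces that problem, but can promote false discoveries in satuRn, probably by changing the gene shares and totals that it models. Either single table could therefore put the wrong genes on the list.

The routine should export two tables. Raw estimates go to satuRn, and divided counts go to edgeR, limma or gene-level DEXSeq. DRIMSeq tends to make excessive false discoveries with either. At five replicates satuRn detects little, so the primary test should be the rewritten diffSplice in edgeR 4.6 or later, which is much more powerful and controls the FDR. Filter and normalise after division, fit with glmQLFit, and run diffSplice. As findings differ among laboratories, check that its F-test P-values form a flat histogram apart from a peak near zero.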